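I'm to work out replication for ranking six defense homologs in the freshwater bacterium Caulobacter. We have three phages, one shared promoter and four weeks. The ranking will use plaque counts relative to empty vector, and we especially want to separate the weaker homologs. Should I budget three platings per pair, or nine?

Before choosing a number, I notice that we're grading a continuous property by tallying successes. Where success comes cheaply, very different performances earn the same tally, and repetition just makes the tie more precise. I remember that parasite vacuoles remain "positive" for an immune protein after losing much of it, so counting them misses what intensity measurements can show.

My positives are plaques, which probably still appear when progeny numbers fall considerably. Useful homologs might tie with inert ones at the bottom. For Caulobacter I can only suspect this, as the evidence comes from one enteric defense family.

Nine platings can't correct understated protection, while liquid multiplication may be both more revealing and more reproducible. I'll budget three platings and three biological replicates in liquid for all eighteen pairs. Week one goes to growth checks and time courses at 0.001 to 0.01 phage per cell, seeking at least hundredfold control amplification before it flattens. I'll titer cell-free harvests on defense-free cells and rank within each phage by log10(control yield/defended yield), with plating results alongside.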